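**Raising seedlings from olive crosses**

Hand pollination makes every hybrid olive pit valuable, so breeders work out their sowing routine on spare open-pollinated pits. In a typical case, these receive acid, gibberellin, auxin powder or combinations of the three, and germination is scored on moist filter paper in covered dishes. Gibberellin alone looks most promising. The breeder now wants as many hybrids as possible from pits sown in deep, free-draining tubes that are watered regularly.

Water will run through the tubes, whereas none left the dishes. With a stony pit, that difference may reorder the treatments. Gibberellin that lingers on filter paper may be rinsed away in a tube unless scarification lets it in quickly, and powder that seems damaging under constant wetness may be harmless with drainage. These causes are conjectural, and whether olive behaves this way needs checking.

Before committing the hybrids, rehearse with spare pits in the real tubes, mix and watering schedule. Give about 70 pits each no treatment, one of the three treatments alone, acid followed by gibberellin, or all three. A poor showing on paper is no reason to omit a group. Establish a safe acid time for olive, and always scarify first, then neutralize, wash and dry. The gibberellin soak follows, and the powder goes onto drained, dried pits.

Tally surviving seedlings for at least two months, and longer while they are still appearing. Compare their proportions by binomial regression, and give the hybrids whichever treatment performed best in the tubes.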